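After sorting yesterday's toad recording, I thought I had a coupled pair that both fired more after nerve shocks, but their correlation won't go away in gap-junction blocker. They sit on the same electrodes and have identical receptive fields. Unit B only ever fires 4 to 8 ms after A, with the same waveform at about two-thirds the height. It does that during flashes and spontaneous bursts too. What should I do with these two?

Merge them. This is almost certainly one cell firing bursts, which the sorter has split in two. The second spike in a burst is smaller because sodium channels haven't fully recovered, which explains the matching shape, the identical receptive field and the blocker's lack of effect. A real coupled partner would sometimes fire alone or first, and would have its own footprint on the array.

A few minutes with the existing data will confirm it:

- Plot B's amplitude against time since A. It should grow as the interval lengthens, although the trend may be modest over such a narrow range.
- Compare the footprints after scaling them to the same peak. They should match across electrodes, including any axonal signal.
- Inspect the merged autocorrelogram for a clean refractory period and a burst peak at 4 to 8 ms. This mainly checks for contamination, since B's delay already keeps it out of A's refractory period.

After merging, recompute the receptive field and the shock histogram, and remove the pair from your coupling analysis. The increase after nerve shocks may still be real, but it now belongs to one cell. Count both spikes and bursts, grouping spikes less than about 10 to 15 ms apart, to see whether shocks make it fire more often or add spikes to each burst. Keep any fixed-latency antidromic spike, and the burst attached to it, separate from later firing, since that reflects direct activation of the axon.

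Then screen your other recordings for pairs with shared electrodes, scaled waveforms and a one-sided correlogram, because the sorter has probably done this elsewhere. Look for an even smaller third spike too, which may sit in another cluster or below threshold. For real coupling, the better candidates are neighbors with distinct footprints and offset receptive fields, typically with correlation peaks on both sides of zero that shrink in the blocker.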